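Cells of different kinds often share a supposedly private marker, and one kind then gets credited with the other's behaviour.

A fluorescent reporter for zebrafish pacemaker cells also marks the heart's surface cells. In a particular double mutant, these gather on and within the atrial wall and pass for pacemaker tissue that is actually absent.

An antibody meant to clear mouse neutrophils recognises many eosinophils in allergic lungs as well. It probably removes them directly, so an outcome attributed to neutrophils may belong to either cell type.

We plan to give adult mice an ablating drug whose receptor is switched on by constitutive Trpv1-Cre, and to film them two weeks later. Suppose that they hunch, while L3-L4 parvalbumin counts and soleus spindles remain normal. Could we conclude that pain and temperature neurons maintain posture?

This inference equates a marker with a cell type, so any other carriers would exaggerate that type's role. Unlike the antibody, Cre also records past expression, and adult staining cannot identify those carriers.

Embryonic Trpv1 expression marks proprioceptors that supply back muscles and contact the median motor column, leaving them vulnerable even to adult dosing. They differ molecularly from limb proprioceptors, so these results would not establish sparing. Compare with littermates as follows.

1. Count parvalbumin/Runx3 neurons in T6-T9.
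2. Count innervated spindles and tendon organs in erector spinae.
3. Count VGLUT1 boutons on median and lateral column motor neurons separately.
4. If back measures fall, report the hunching's cause as unresolved.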